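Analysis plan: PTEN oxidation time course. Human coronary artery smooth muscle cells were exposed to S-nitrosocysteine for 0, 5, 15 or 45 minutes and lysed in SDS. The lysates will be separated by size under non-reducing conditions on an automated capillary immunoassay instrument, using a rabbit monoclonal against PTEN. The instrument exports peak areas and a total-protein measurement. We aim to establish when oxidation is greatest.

The endpoint will be percent loss of reduced PTEN, 100 × (1 − R_time/R_untreated), where R is reduced peak area divided by total protein. We will avoid oxidized/(oxidized + reduced), because S-nitrosocysteine can generate a form that the antibody barely recognizes, making that fraction too low in capillaries as on membranes.

Since evidence across antibodies is thin, portions of every lysate will receive vehicle, 20 mM ascorbate or 20 mM DTT (30 minutes, 25°C, dark). Restoration by DTT alone will support a disulfide, provided the ascorbate works on a known S-nitrosothiol.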